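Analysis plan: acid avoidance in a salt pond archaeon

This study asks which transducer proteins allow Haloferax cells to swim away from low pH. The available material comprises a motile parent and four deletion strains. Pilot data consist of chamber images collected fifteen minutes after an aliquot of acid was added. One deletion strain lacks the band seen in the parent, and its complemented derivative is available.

Pilot images will not determine assignments. An aliquot may shift pH chamberwide, abolishing bands in strains that still navigate normally, and complementation cannot detect this.

The primary outcome will be initial escape from a microneedle continuously releasing acid, with bulk pH verified unchanged. We will calculate 100 × nearby swimmers / preinsertion mean from at least three movies per strain and test strain-by-time interactions using repeated-measures ANOVA. Combined deletions will test for redundant transducers. Because the procedure was developed in bacteria, the parent's earliest clearing will set the recording window.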